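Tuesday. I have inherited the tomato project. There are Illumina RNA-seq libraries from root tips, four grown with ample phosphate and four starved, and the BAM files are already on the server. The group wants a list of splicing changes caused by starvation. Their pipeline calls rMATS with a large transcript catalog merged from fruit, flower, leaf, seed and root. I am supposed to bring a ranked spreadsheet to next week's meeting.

What would a row in that spreadsheet actually mean? rMATS draws its candidate comparisons from the catalog, so fruit and flower isoforms will generate templates in my roots. Those in completely silent genes should matter little. The trouble is an absent isoform overlapping an expressed one, since it may pick up reads that really do change. That explanation is untested, but the consequence to plan for is a considerably longer hit list, with genuine additions mixed among structures the roots never make. Sorting by P will not separate them. A convincing change in counts is no proof that two forms exist.

So this is my order of work.

First, I will make a root GTF, keeping any isoform with support in fed or starved plants. I must be generous, or I will lose real events. I will run both GTFs against the existing BAMs, which holds the mapping constant.

Next, I will join the outputs on coordinates, accepting matches with the path labels reversed, and mark whatever is significant only under the merged catalog. A mark means that I inspect it.

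Then comes the part that deserves most of my week, which is finding evidence for each of the two paths. If long reads or independent root data show a transcript containing the whole path, that will do. Otherwise, I will pool all eight libraries, to protect starvation-specific forms, and demand split reads at every defining junction. For a skipped exon I need three separate counts: into the exon, out of it, and over it. The combined inclusion column could look healthy with one side empty.

Finally, I will divide unsupported hits by total significant hits for each GTF, and repeat with minimums of, say, one, five and ten reads. This is not a validated filter, so the group should see how much the threshold matters. Anything we pursue gets RT-PCR.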